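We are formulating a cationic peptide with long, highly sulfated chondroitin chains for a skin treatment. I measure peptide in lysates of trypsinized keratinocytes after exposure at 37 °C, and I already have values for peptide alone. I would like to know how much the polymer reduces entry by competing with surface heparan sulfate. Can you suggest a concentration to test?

Use a range, because this polymer, like heparin, can increase entry. When peptide oversubscribes long chains, uptake may rise severalfold, probably because cells engulf aggregates. Evidence is limited, and small additions can also inhibit.

Estimate peptides bound per chain as chain charge magnitude divided by peptide charge. Divide your peptide molarity by that number to find the chain concentration that just accommodates it. Test from tenfold below to tenfold above this, expecting competition toward the top. Check any increase for particles by light scattering, reversal at 4 °C, and disappearance with short, nonaggregating chains.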